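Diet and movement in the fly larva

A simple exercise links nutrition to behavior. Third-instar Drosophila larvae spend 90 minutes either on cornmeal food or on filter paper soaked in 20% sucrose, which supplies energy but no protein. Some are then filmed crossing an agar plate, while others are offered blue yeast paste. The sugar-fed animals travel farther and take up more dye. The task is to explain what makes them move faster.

Give sugar-fed larvae 15 minutes on plain water, then film them beside fed larvae and larvae left on sucrose. Sugar this concentrated draws water from the animals, roughly doubling their drinking, so they are thirsty as well as short of protein. Expect water alone to bring crawling back to about normal. Since no protein was supplied, that recovery points to water balance. The extra yeast eaten cannot explain the speed, because appetite and movement can have different causes. Test each separately by restoring one resource and measuring that behavior again.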